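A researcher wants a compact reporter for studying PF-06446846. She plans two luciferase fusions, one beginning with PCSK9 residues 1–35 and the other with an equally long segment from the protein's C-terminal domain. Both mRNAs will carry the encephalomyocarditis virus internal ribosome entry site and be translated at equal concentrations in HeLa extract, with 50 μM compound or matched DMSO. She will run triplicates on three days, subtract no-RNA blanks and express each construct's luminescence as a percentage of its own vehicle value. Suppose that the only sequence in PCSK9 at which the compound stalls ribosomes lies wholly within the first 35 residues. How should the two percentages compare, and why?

The PCSK9(1–35) fusion should give a much lower percentage than the C-terminal fusion, which should stay near 100%. PF-06446846 stalls ribosomes according to the nascent peptide in the exit tunnel. The first 35 residues carry that sequence with them, so ribosomes stall before making luciferase. The C-terminal segment has no such site and is translated normally.

At 50 μM, could the compound also inhibit luciferase or translation generally? To hide the difference, it would have to suppress both signals almost to the blank, which is not expected of a compound that stalls only a small set of nascent chains. Both constructs also share the same reporter, internal ribosome entry site and extract. Any modest general inhibition would therefore reduce both by a similar factor and be visible in the C-terminal control, leaving their ratio intact.

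The expected difference holds. The 1–35 fusion will be selectively inhibited, although the exact percentage must be measured, and it should serve as a compact reporter of stalling.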